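Dear colleague,

Size-exclusion chromatography is meant to show whether proteins travel together. Purified trimers of the synaptic scaffold gephyrin run apart from a shortened form of its partner collybistin, yet with brain lipids they form a complex, probably because assembly needs a gephyrin self-contact that bare trimers suppress.

Co-immunoprecipitation can miss binding too. Some membrane proteins catch a partner on a neighbouring cell only when their own cell also carries that partner, so giving each cell just one protein yields nothing. Both tests leave out something that supports the interaction.

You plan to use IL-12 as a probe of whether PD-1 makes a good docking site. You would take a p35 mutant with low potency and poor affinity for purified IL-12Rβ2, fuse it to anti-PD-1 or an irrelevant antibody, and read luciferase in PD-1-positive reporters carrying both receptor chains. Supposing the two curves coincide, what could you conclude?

Your affinity also comes from an incomplete system, and omitted components can supply much of the grip. What lipid is to gephyrin, IL-12Rβ1 probably is to your mutant, which can still hold it through p40. Such a mutant can bind cells well and gain almost nothing from an antibody, probably because it is tethered already. You might therefore dismiss a perfectly good docking site.

Unlike the people seeking those complexes, you want binding to be absent, so choose a probe that has lost it on intact cells. Titrate tagged mutants and wild type, without anti-PD-1, from 10 pM to 1 µM on cells bearing both chains. Measure binding by flow cytometry and subtract receptor-negative background. Start with p40 mutants, and judge PD-1 using one that barely binds but still signals at high doses.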